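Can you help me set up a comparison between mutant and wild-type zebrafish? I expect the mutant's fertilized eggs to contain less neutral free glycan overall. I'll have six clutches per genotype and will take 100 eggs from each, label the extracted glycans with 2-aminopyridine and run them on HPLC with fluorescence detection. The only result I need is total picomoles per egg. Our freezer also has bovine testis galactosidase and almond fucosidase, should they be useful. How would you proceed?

Your signal comes from one fluorescent tag attached to the reducing end of each glycan, so summed peak area tracks the number of labeled molecules. A glycan is counted whatever sugars sit at its outer ends.

Those ends matter when enzymes are used to assign structures. Zebrafish egg glycans thought to bear a Galβ1-4Gal cap can resist both enzymes in your freezer, which makes an unshifted peak unsafe evidence that galactose or fucose is missing. Your total involves no digest and no linkage assignment, so ordinary fluorescence quantification is right.

1. Collect eggs at the same time after fertilization, discard unfertilized or damaged ones, and record the exact count for each clutch.
2. Add a fixed amount of internal standard at homogenization. Choose an unlabeled neutral reducing oligosaccharide that separates from the egg peaks, so that it tracks both recovery and labeling.
3. Extract, label and clean up both genotypes together, with a reagent blank. If you need several batches, balance the genotypes across them.
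4. Inject samples in random order. Use a dilution series of a labeled standard to calibrate the response and confirm that your peaks lie within the linear range.
5. Integrate the same retention window in every run, excluding reagent peaks and the internal standard.
6. Calculate picomoles per egg as (summed glycan area ÷ internal standard area) × picomoles of standard added ÷ number of eggs. This assumes a similar response per tag, so keep the chromatography identical throughout.
7. Treat each clutch, ideally from a different female, as one replicate. Compare the genotypes with Welch's t-test on the log totals, and report the mutant to wild-type ratio with its confidence interval.

Leave both enzymes in the freezer, and conclude that the mutant has less neutral free glycan if that interval lies below one.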